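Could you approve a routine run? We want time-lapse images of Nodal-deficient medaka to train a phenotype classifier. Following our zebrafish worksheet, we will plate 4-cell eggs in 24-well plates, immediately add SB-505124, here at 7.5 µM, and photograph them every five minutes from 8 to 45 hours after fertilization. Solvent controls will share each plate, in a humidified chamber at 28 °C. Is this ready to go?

Most people would ask about evaporation during such a long recording, but your humidified chamber takes care of that. What catches my eye is that you have changed species while keeping the stage at which treatment begins. A worksheet records what its original animal tolerates. Another may be vulnerable at different points in development, and changing the concentration doesn't establish that the timing is safe.

Your inherited step is the 4-cell addition. Zebrafish come through it looking like Nodal mutants, whereas medaka exposed before the blastula stage have been reported to fall apart. The cause is unknown and the frequency undocumented. You could lose the run or, if images are labelled automatically by well, teach the classifier that Nodal deficiency looks like debris.

Change that step before you start, because medaka should receive SB-505124 only once they are blastulae. Plate them with their chorions on, and hold them without drug at 28 °C until stages 10–11, about 6–8 hours after fertilization. Inspect them and remove any younger embryos. Before gastrulation begins, bring each treated well to 7.5 µM with 0.75 µL of 10 mM stock per mL, leave the drug in, and record as planned. Keep any disintegrated embryos in a separate category. Your training examples should be whole embryos that, by late segmentation, show somite loss, severe central nervous system defects and frequently cyclopia.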